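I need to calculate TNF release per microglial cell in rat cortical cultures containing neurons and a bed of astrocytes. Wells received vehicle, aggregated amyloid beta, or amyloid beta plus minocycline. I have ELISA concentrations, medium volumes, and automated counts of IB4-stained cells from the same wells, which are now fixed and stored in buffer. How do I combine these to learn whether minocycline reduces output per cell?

Replace the denominator first. On an astrocyte bed, IB4 may pick out round, activated microglia and overlook ramified ones. If it finds half the cells, your calculated output per cell doubles. If minocycline keeps cells ramified, it could shrink the lectin count along with TNF release, hiding a real reduction.

Permeabilize and block the stored wells, then incubate with rabbit anti-Iba1 overnight at 4°C, starting at 1:800. Add a secondary in a color distinct from the lectin, and stain nuclei. Count every nucleus within an Iba1-positive body in ten or more random fields, selected without looking at IB4.

Total microglia equals that count multiplied by well area and divided by imaged area. TNF per microglial cell equals concentration multiplied by medium volume and divided by that total. Compare sister wells, remembering that this assumes microglia supply most of the TNF.

The lectin's shortfall has only been described qualitatively, so no standard correction factor exists. Measure yours in each group by scoring IB4 first and then revealing Iba1.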